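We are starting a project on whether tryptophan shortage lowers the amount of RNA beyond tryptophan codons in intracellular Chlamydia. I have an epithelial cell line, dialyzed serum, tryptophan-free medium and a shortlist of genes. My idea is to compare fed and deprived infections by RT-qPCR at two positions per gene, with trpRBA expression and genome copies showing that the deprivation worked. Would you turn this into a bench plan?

Change the treatment and its validation first. Deprivation can induce trpRBA about 100-fold and sharply reduce genome copies yet leave even ytgCR, a responsive gene, without polarity (loss of downstream RNA). Your design could therefore yield convincing false negatives.

1. Inhibit tRNA charging with 120 µM indolmycin in your tryptophan-free medium. Hours 8–28 after infection suit HeLa cells.
2. Run fed and deprived-plus-vehicle controls, and confirm with titrated interferon-gamma. Evidence that these treatments differ is limited to one serovar L2 gene, so compare them yourself.
3. Accept a negative only when a known polarity readout, such as ytgD:ytgA, falls relative to fed cultures. Even then, keep indolmycin, because operon and within-gene responses can differ.
4. Flank each gene's tryptophan codons with 95–105% efficient assays and compare 2^(Ct5′ − Ct3′) between conditions.
5. Use similarly spaced amplicons in groEL_1 and ompA for specificity. Choose the briefest effective exposure, since ompA may eventually shift too.

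A reduced ratio could reflect termination or decay, and assigning it to particular codons requires mutating them.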